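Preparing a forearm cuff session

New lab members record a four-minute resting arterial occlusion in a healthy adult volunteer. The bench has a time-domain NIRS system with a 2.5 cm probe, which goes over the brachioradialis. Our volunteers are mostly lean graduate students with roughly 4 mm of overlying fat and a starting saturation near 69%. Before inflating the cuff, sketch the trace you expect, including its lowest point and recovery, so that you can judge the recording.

The detail that matters is that this system is time-domain. Slopes taken from continuous-wave papers or oxygen-consumption arithmetic can be two to three times too steep for it, even though it can sense deeper.

1. Draw a fall of about 4 percentage points per minute. This rate suits our instrument type, spacing and muscle, all of which affect the reading.

2. Mark the minimum at 69 − 4 × 4, or about 53%. Treat this as approximate, because the early slope may not last.

3. Draw recovery at around 1 point per second, then an overshoot, because flow temporarily exceeds its resting level.

4. Locate the muscle carefully and log fat thickness, since the signal mixes the tissues beneath the probe.

5. Check that the finger pulse disappears, because a slow decline cannot tell you whether the cuff has failed.

6. Fit the first minute of occlusion and the interval from release to the baseline crossing. Update your expectations from these fits, since the starting figures have been checked on little equipment.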